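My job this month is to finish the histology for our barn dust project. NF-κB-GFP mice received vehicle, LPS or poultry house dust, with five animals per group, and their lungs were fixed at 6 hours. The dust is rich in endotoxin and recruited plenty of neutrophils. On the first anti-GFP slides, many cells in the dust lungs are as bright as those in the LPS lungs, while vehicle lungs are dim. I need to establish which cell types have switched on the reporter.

My first question is whether staining can see this response. After a mild sterile exposure, such as clean carbon, an inflamed lung can be GFP-negative throughout, and responders have to be identified by qPCR of purified populations. This dust carries endotoxin, however, and the dust sections themselves stain brightly. There is ample signal to assign to cells, so ordinary co-staining will do the job.

1. I will cut sections from comparable regions of every lung and process all three groups together, so that staining batch cannot pass for a treatment effect.
2. I will pair anti-GFP with pro-surfactant protein C for type II cells, CC10 for club cells, CD68 for macrophages and Ly6G for neutrophils, adding a nuclear stain each time.
3. I will include unstained and secondary-only dust sections, because dust and macrophages can fluoresce on their own. Single-stained slides will reveal any bleed-through.
4. I will fix the confocal settings below saturation and set one positivity threshold from the controls before scoring. Thin optical sections will help me distinguish macrophages from the epithelium beneath them.
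5. I will code the slides, sample fields systematically from a random start, and count the cells carrying each marker. The percentage positive is 100 times the number with both marker and GFP, divided by the number with that marker.
6. I will calculate one value per cell type per mouse and compare dust with vehicle, treating the five animals as the replicates.

Cell types with a reproducible increase go into the report as having activated the reporter by 6 hours. I will show the individual mouse values beside representative images. That answers the question from the tissue already fixed, and I have no reason to request another cohort for cell isolation.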